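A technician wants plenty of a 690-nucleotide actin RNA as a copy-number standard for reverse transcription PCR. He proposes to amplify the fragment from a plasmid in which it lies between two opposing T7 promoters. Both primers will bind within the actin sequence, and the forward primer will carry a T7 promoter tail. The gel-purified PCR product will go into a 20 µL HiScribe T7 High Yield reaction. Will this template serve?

**When do opposing promoters cost yield?**

They do so when both strands are made in one in vitro T7 reaction. For 120–1,500 bp targets, outward-facing promoters with separate copies give about three to seven times more duplex.

**Does that apply here?**

No. His primers leave both plasmid promoters behind. The PCR product has only the promoter from his forward primer, and he wants a single strand.

**What should he do?**

He should transcribe as planned, remove the DNA with DNase, then purify and quantify his standard.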